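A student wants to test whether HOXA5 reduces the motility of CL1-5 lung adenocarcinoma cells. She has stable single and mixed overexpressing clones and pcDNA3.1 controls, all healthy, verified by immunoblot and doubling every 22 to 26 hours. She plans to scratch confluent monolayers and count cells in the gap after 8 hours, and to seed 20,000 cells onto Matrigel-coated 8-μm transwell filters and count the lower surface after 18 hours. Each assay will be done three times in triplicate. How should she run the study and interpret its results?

Differences in growth could masquerade as differences in movement, but the doubling times limit that effect. Cells doubling every 22 rather than 26 hours gain only about 4% in relative number over 8 hours and 9% over 18 hours. That matters for a marginal difference but could not explain a reduction of a third or a half. Clonal variation is another possibility, which her mixed populations address, provided they agree with the single clones.

She can run the study as planned. She should scratch equally confluent monolayers, rinse away loose cells, and photograph the same marked fields at 0 and 8 hours, using gaps of similar starting width. For the transwells, she should seed equal viable numbers, keep the Matrigel coating and attractant identical, wipe the upper surface, and count predetermined fields.

Fewer HOXA5 cells in both assays, across single and mixed clones, would support the conclusion that overexpression reduces migration and Matrigel invasion in CL1-5 cells. A reduction only in the transwells would point towards invasion or chemotaxis, which uncoated filters would help distinguish. If both fall, slower movement alone could explain the lower invasion count.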